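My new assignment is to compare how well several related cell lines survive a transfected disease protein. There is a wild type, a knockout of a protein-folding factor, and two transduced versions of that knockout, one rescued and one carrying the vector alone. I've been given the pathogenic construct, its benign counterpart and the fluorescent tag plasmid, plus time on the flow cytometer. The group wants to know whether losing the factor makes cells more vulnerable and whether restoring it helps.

Cells that handle proteins badly can be killed by overexpression itself, even of something normally harmless. My tag and benign variant could therefore be toxic in just the deficient cells. Using either as the divisor would push those cells' ratio towards one and understate both things I've been asked about. The controls need a baseline of their own.

1. I'll plate four conditions per line: reagent without DNA, tag, benign variant and pathogenic variant. All four lines go in, because a knockout that tolerates the tag may stop doing so once it carries a GFP-expressing vector.

2. I'll read dye exclusion, including a 48-hour point, to get the viable fraction V. Transfected wells get a tag-positive gate, and reagent wells get only the other gates. I'll also reanalyse with identical gates to see that the conclusions hold.

3. I'll look at the raw reagent values for unequal damage. Then comes the essential calculation, V(construct)/V(reagent) within each line, for all three constructs.

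4. Only then will I pick a denominator. If the tag is near one everywhere, I'll use it, since it better matches the transfected population. Failing that, I'll stay with reagent and put the control values next to the main result.

5. I'll split the total as V(test)/V(reagent) = [V(test)/V(tag)] × [V(tag)/V(reagent)]. Two lines could match on the first factor, yet differ twofold overall if the tag halved survival in one. Matching ratios should send me to the denominators before I call the gene irrelevant.

The total describes the whole cost of taking up and expressing a construct. If rescue removes control toxicity, that points to protection against general expression stress. A claim about the mutation needs the pathogenic and benign variants to differ.

Support for this concern is slim, and it doesn't distinguish GFP load from other consequences of transduction. I'll find out from these plates how much it matters in our lines.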